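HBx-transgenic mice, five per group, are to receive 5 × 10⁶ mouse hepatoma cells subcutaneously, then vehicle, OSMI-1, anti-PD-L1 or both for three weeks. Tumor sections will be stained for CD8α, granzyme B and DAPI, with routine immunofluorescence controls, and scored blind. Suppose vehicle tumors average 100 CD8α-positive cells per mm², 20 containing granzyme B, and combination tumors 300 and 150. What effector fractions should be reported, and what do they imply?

Report effector fractions of 20% for vehicle (20/100) and 50% for the combination (150/300). Combination tumors have three times the CD8 cell density and 7.5 times the density of granzyme B-positive CD8 cells, implying both a larger infiltrate and a greater share equipped to kill.

These fractions depend on the CD8α-positive cells being lymphocytes, so could stained tumor cells be inflating the count? That is very unlikely. Hepatoma cells do not normally express CD8α, and the routine controls would reveal nonspecific staining. A tumor section also holds roughly several thousand cells per mm², so broad tumor staining would give sheets of signal and counts far above 100 to 300.

Calculate the fraction for each mouse and compare groups with five animals as the sample size. The OSMI-1 and anti-PD-L1 arms will show whether the combination exceeds either agent alone. Relative to vehicle, the 2.5-fold rise in effector fraction supports a stronger cytotoxic CD8 T cell response within the tumor.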